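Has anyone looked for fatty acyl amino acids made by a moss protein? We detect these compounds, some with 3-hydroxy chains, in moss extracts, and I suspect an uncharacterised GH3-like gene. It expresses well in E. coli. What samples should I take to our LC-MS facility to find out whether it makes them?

Take extracts of lysate reactions, since an active enzyme can leave no trace in intact E. coli. Incubate crude lysate with your amino acid, 5–10 mM ATP, 10 mM MgCl₂ and Triton-dispersed free fatty acid at pH 8 and 30°C for 30–60 minutes, then extract the lipids. Use ordinary palmitate in one tube and your hydroxy acid in another, because the hydroxylated substrate may give much less signal. Bring empty-vector and no-ATP controls. The precedent is a single bacterial enzyme, so vary both substrates before trusting a negative.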